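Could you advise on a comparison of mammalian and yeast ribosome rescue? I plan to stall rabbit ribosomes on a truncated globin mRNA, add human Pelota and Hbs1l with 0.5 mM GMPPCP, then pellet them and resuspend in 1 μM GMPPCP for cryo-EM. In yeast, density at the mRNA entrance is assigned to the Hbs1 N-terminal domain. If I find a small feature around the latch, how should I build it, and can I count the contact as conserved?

Try GMPPCP before building any protein there. Anecdotally, preparations like yours can show GMPPCP-like density at the latch, between h18, h34 and uS3, even after resuspension at a nominal 1 μM. Copying the yeast assignment could therefore create a false conserved contact.

List every reagent at its highest concentration during preparation, which puts GMPPCP at 0.5 mM. Then fit the nucleotide into the compact density. If it fits poorly, test other candidates or leave the site unmodeled. If it fits well, report a probable reconstitution artifact, give the assembly concentration, and infer nothing about conservation or mechanism.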